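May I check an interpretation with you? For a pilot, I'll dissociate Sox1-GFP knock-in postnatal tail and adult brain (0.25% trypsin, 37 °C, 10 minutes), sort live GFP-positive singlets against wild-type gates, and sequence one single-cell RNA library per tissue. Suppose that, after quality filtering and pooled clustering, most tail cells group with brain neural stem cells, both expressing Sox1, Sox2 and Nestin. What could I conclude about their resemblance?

My first thought is whether stray non-neural cells could manufacture the resemblance. Some will survive any sort, and very different cells can dominate the main axes of variation, making two neural populations look closer. But single-cell sequencing lets me recognise fibroblasts, keratinocytes and blood cells individually, and they should form their own clusters. To explain this result, contaminants would have to make up most of the tail sample while expressing Sox1, Sox2 and Nestin. That seems unlikely, and reclustering the neural cells alone would expose any differences they had masked.

Then I wonder about the digestion. Brief trypsin treatment suits soft neural tissue and cultured cells because they have little fibrous matrix. Tail is rich in collagen, which trypsin digests poorly, so I'd expect a low yield, perhaps favouring accessible cells. That limits which tail cells I can describe, but it wouldn't give them a neural identity. Warm digestion can also induce Fos, Jun and heat-shock genes in both samples, although ten minutes is far too short to replace a lineage programme.

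With one library per tissue, I can't separate tissue differences from batch differences. However, batch effects usually push samples apart. Aggressive integration could force them together, but you describe pooled clustering, so I have no particular reason to suspect that.

I would conclude that most of the recovered Sox1-GFP-positive tail cells transcriptionally resemble brain neural stem cells, which is a sound pilot finding. Sox1 itself adds little because you sorted on it, so the weight rests on the broader co-clustering, supported by Sox2 and Nestin. It doesn't establish identical cells, a shared origin or stem cell function, and I'd follow it with clonal self-renewal and differentiation assays.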